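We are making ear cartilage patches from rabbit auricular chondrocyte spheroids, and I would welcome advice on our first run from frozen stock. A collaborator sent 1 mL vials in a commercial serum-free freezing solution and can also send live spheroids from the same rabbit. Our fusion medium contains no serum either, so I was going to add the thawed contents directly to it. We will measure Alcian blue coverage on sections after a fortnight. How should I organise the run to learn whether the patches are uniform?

I would add a graded wash, which helps even with serum-free freezing solutions. Direct transfer can kill a spheroid's outer cells while most of the interior survives. Your patch would then contain lasting, glycosaminoglycan-poor borders wherever spheroids touched. A sudden drop in oncotic pressure is the proposed, unproven explanation.

Warm all solutions and thaw at 37 °C. Wash each vial's contents in 10 mL of DMSO-free medium with 90% serum, so that the cryoprotectant leaves while protein is plentiful. Follow with five-minute soaks in 50% and then 10% serum, before washing and resuspending in fusion medium. If serum is forbidden, human serum albumin at 2.25, 1.25 and 0.25 mg/mL is an option, but it supplies far less protein and needs validating. Fuse young spheroids at 2% oxygen.

The evidence is slim, so confirm the benefit in rabbit tissue. Run graded, direct and never-frozen groups matched for animal, age and oxygen. Map dead cells by confocal live/dead staining against an ethanol-killed control, and examine borders alongside coverage on day fourteen.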